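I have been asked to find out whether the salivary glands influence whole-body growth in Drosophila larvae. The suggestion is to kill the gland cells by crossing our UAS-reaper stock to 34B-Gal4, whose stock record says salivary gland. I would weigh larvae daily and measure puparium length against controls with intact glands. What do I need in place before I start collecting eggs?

Above all I need larvae that stay alive, and a stock record cannot promise me those. With UAS-hid, 34B-Gal4 leaves no surviving larvae, just like AB1-, C147- and T155-Gal4. Reaper might behave differently, but I won't stake a growth series on it.

The third-chromosome, GawB-derived hsp70-Gal4, left unheated, gives larvae with no detectable glands that can pupariate. That is with hid too, so I must test whether it carries over to reaper.

I'll cross both drivers to UAS-GFP.nls alone, to reaper plus the reporter, and to hid plus the reporter. For each cross I'll put about 50 hatchlings on fresh yeast paste at 25°C, with no heat shock, inspect a few at every instar, and count puparia. I'll search for green nuclei outside the glands in the reporter-only larvae, since a death gene could remove such cells before I saw them.

I'll start weighing only with a combination that shows confined expression, early enough gland loss and adequate survival. If reaper fails those tests, I'll pursue unheated hsp70-Gal4 with hid.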